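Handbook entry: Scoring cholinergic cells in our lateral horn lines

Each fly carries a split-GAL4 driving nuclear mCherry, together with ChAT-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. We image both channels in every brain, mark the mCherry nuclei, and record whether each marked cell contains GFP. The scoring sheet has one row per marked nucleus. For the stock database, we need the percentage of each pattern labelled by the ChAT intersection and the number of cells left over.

1. Confirm where the two counts come from. Ratios and differences can mislead when parent and intersection are counted in separate genotypes, because the intersection may label cells outside the counted parent pattern. Here, GFP is scored only in mCherry cells of the same brain. Every cell in the numerator is therefore in the denominator, and ordinary arithmetic applies.

2. For each brain, count the marked nuclei, N, and those whose cells also contain GFP, n. Keeping brains separate preserves the pairing of the counts.

3. Calculate the percentage as 100 × n/N and the remainder as N − n. The remainder consists of actual cells that you can point to in the stack, so no additional crosses are needed to justify it.

4. Enter the mean, standard deviation, number of brains and full genotype. Recombination varies between flies, so users need the spread.

5. Describe the remaining cells as "not labelled by the ChAT intersection". A cholinergic cell can escape recombination, so lack of GFP does not identify its transmitter.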